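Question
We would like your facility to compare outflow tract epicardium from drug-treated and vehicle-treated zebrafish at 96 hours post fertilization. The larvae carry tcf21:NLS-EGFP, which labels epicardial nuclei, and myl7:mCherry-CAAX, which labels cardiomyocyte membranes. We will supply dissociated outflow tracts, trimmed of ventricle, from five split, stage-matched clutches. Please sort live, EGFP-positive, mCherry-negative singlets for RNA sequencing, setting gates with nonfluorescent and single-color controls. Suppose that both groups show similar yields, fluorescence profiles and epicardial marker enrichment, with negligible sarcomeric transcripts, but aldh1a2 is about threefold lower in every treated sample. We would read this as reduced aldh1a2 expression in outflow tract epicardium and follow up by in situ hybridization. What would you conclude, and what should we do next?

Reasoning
The proposed reading depends on the gate collecting the same kind of cell in both groups. From general knowledge of zebrafish, tcf21 also marks pharyngeal mesoderm derivatives, and epicardium is itself heterogeneous. A drug that altered outflow tract shape could change which neighbours survive trimming, or replace aldh1a2-rich cells with aldh1a2-poor ones, without changing expression in any cell.

For dilution alone to produce a threefold fall, however, about two thirds of the treated RNA would have to come from additional cells lacking aldh1a2. That should weaken epicardial marker enrichment and probably shift yield or fluorescence, yet all three are similar. Adherent myocardium or pharyngeal muscle fares worse as an explanation, since sarcomeric transcripts are negligible. Selective loss of epicardial cells carrying red membrane fragments should also have disturbed yields or profiles.

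A subtler version is the loss of a small epicardial subset that supplies most of the transcript. This could escape the bulk comparisons, but nothing observed favours it. It would also still mean less aldh1a2 in outflow tract epicardium, and the planned hybridization should distinguish a missing bright patch from general dimming.

Developmental delay and handling remain to be considered. Split, stage-matched clutches make gross delay unlikely. Although aldh1a2 is known to respond to injury, both groups undergo dissociation, and chance differences in handling would hardly give the same direction and size of effect five times.

The straightforward account is therefore much the stronger. It can be concluded with good confidence that treatment lowers aldh1a2 transcript abundance in outflow tract epicardium at 96 hours, leaving open whether the effect is direct or retinoic acid signalling falls. Sorting and sequencing should proceed as designed, followed by the proposed in situ hybridization, where weaker signal is expected over the treated outflow tract surface.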